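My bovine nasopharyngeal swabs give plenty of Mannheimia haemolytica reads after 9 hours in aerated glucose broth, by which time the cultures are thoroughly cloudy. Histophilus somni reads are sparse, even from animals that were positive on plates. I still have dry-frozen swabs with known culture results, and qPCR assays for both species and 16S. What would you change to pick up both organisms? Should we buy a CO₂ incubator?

Try a later harvest before buying anything. Despite its reputation, H. somni can grow from frozen swabs in air, but it tends to peak near 14 hours. M. haemolytica is finished by about 8 and total growth by about 10, so cloudy broth says little about your missing target.

Give each of several positive and negative swabs 14 mL of brain heart infusion with 1% glucose, and stir briskly at 35°C beneath an air-permeable cover. Spin down 1 mL at the outset and every second hour from 8 until 16 or later. Run all three assays with equal DNA input.

Now plot each organism, keeping its culture-positive swabs apart from the rest. If you combine them, the negatives can pull the H. somni median down just as the positives are rising. Use the hour at which both targets are jointly highest and distinguishable from negatives. Support for 14 hours is still slim, so confirm your choice on another set of swabs before processing the archive.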